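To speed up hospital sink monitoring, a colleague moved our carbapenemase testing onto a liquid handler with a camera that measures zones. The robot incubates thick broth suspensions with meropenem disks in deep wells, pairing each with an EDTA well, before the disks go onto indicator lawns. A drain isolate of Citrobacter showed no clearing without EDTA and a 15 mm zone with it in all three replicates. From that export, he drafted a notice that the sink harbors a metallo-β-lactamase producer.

A zone disappears whenever the cells in a well destroy enough drug, and it returns whenever something stops them. At hundreds of times the MIC inoculum, even a chromosomal serine enzyme like SED-1 may be sufficient. EDTA could then act by suppressing the meropenem-exposed cells. This account rests on sparse evidence, but replicates cannot exclude it, since each repeats the same conditions.

The notice should say that carbapenemase production and class await confirmation, and the sink should remain restricted. He should order carbapenemase PCR and standard MICs for carbapenems and ceftazidime-avibactam. If resistance and a metalloenzyme gene turn up, his draft stands.

Otherwise, the next run should pair imipenem disks with imipenem-relebactam disks for the isolate, a known serine producer and a known metalloenzyme producer. If relebactam brings back the isolate's zone as it does the serine control's, a serine enzyme is likely. Ambiguous results call for sequencing.

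He must complete this even if PCR is negative and the MICs, including ceftazidime-avibactam, look reassuring. Some real IMP producers have that profile, so it cannot justify reopening the sink.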